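Waiting longer can shrink an effect, because living systems saturate and adjust. Two T cell receptors of very different sensitivity may induce the same amount of an activation marker overnight, since the marker levels off and the laggard closes the gap. A four-hour reading separates them.

Surgery offers a second example. A standard clip on a pregnant rat's aorta initially cuts off most downstream flow, yet tissue measurements days later suggest a milder restriction, probably owing to compensation. By different routes, both late readings lose what was plain at the outset.

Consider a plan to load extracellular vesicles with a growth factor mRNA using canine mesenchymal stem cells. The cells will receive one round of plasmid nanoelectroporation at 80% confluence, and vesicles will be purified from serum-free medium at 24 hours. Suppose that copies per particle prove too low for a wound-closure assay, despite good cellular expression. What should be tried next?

Again, a sudden intervention is assessed at one distant endpoint, by which time its effect may have waned. The pulse corresponds to fitting the clip, and the day's harvest to the overnight reading. If loading is brief, later vesicles dilute the cargo, and the tempting extension to 48 hours would make matters worse. Unlike the receptor assay, however, this job must also yield enough material, so two curves are needed.

In human adipose-derived stem cells, vesicle mRNA peaks with no evident export lag at about 8 hours and soon declines, while particle release peaks at about 12. Canine cells may differ. Before altering the plasmid or pulses, collect and replace medium every 4 hours for 32 hours, measuring transcript copies and particles each time. Pool from poration up to the point where new fractions add mostly particles, taking 16 hours as a provisional cutoff.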